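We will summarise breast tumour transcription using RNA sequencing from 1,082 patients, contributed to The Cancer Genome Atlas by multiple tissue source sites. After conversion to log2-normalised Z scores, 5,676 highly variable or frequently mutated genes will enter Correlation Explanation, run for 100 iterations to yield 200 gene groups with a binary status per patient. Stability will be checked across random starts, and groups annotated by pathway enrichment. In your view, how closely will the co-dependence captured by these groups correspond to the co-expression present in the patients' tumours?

Let's start with what the algorithm sees. Correlation Explanation finds hidden factors that account for dependence among genes across patients, whatever its source. Random starts tell us whether it finds the same structure repeatedly, but a technical pattern could be stable too.

So we should consider the contributing sites. Differences in time before freezing, RNA integrity and dissection can move genes together. To dominate our groups, though, these would have to rival oestrogen receptor signalling, basal versus luminal identity, proliferation, HER2 amplification and immune infiltration, which shift many genes severalfold or more. TCGA used centralised extraction, quality control and standardised sequencing, and selecting highly variable genes largely favours those strong biological signals. Site effects could plausibly produce a few groups or blur weak ones, but are unlikely to organise the whole result. We can compare each group's status with site and plate within tumour subtype, remembering that hospitals also see different patients.

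Then we have the question of resolution. Dividing 5,676 genes among 200 groups gives roughly 28 genes per group on average, and each patient gets only a binary status. A continuous programme such as proliferation will be coarsened or spread across several related groups. With 1,082 patients, strong correlations are well estimated, so this mainly costs us detail and makes the weakest groups less dependable. Your stability checks should help identify those.

We should therefore expect close correspondence with the main co-expression patterns among the selected genes, especially for stable groups explaining substantial total correlation. Hormone response, proliferation, basal, immune, stromal and amplicon groups should all emerge. Because these are bulk samples, some will reflect varying cell composition, which is a real feature of the tumours but need not mean co-regulation within cancer cells. We can proceed as planned, flagging any individual groups that track site or processing.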